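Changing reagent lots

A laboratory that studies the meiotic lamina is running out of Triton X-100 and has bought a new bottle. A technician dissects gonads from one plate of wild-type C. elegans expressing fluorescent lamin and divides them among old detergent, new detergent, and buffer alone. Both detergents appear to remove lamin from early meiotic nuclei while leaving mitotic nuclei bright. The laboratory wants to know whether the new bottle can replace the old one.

Compare the lots by expressing transition-zone rim intensity as a percentage of mitotic rim intensity within each gonad, after subtracting background. To make the comparison fair, prepare each lot at 0.5% in PBS, extract for exactly five minutes, and fix for ten in 2% formaldehyde. Wash, then image within a day at identical settings. Verify that buffer-only gonads keep their early meiotic rims and that mid-pachytene nuclei withstand both lots. With gonads as replicates, accept the new bottle if the difference lies within the assay's usual run-to-run variation.

Matching extraction calls for more caution when the samples differ in lamin phosphorylation. A partial site or kinase mutant may keep enough phosphorylation to be extracted while failing to move lamin into the nuclear interior, so it also needs rim-to-interior measurements in unextracted tissue. Here, all the gonads come from the same wild-type plate, and only the detergent differs. There is no partial defect to overlook, and similar extraction can be taken at face value.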